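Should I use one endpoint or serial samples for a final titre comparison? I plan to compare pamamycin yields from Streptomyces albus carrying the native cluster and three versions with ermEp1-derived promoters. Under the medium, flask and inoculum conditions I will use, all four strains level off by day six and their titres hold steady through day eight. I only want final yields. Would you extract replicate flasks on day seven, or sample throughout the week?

Extract the replicate flasks once, on day seven. That measurement answers your question.

A shared endpoint causes trouble when it catches strains at different stages of production. In this host, putting the pamamycin cluster under ermEp1 derivatives can make the product arrive later and accumulate for longer, although nobody has established why. Someone who stops every flask at the parent's peak may then compare a finished culture with one that has days left to run. When the timing of new strains is unknown, a time course should come before the choice of harvest.

You already have the information that it would supply. Every one of your strains is on a stable plateau from day six to day eight under these conditions. Whichever started first, none is still gaining or losing product on day seven, and earlier samples would add work without changing the final ranking.

Set up triplicates from matched inocula, process them identically, and rank the strains by their mean day-seven titres, reporting the spread alongside.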